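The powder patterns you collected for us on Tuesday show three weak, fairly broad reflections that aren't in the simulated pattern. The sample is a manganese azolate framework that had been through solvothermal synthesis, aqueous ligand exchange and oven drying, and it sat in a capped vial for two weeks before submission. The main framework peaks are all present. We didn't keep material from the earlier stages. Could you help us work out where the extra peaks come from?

My best bet is a little manganese oxide or oxyhydroxide, formed when Mn(II) released during the aqueous exchange oxidized in air or in the oven. Weak, broad peaks fit that, though I can't assign them without matching their positions.

- An oxide often browns the powder. With copper radiation, Mn3O4 has strong lines near 36.1, 32.3 and 59.8° 2θ, MnOOH near 26° or 19° depending on its form, and layered manganese oxide near 12 and 25°. Degassed water and room-temperature vacuum drying should suppress these.
- Residual ligand is next. Compare with the patterns of both free ligands, then wash a portion in a good solvent for them and rescan to see whether the peaks disappear.
- A hydrated or partly transformed framework is likelier if the peaks lie at low angle. Check whether they index on your cell with lower symmetry, and whether resolvating a portion removes them.

Start with a database search on the three positions in the existing data, which costs no sample. If that is inconclusive, try the wash and a slower scan, with Raman at low laser power to look for Mn3O4 near 655 cm⁻¹.

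The final sample alone can't establish which step was responsible. For that, run a small repeat and scan portions after synthesis, exchange, drying and storage.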